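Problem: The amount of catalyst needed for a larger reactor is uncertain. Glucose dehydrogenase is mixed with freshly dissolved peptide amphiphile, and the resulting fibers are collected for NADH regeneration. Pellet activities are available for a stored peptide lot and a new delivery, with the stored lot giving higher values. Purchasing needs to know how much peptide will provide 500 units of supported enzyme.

Likely cause: Free peptide may inhibit an enzyme that binds finished fibers harmlessly. Powder can assemble during storage, so the older lot may simply release less monomer. An order based on that lot, or on the average, could leave the reactor short.

Check: The evidence comes from RubisCO and a few related peptides. Compare your enzyme alone, with fresh monomer, and with isolated fibers, matching peptide concentrations.

Remedy: If monomer is responsible, fix the preparation before ordering. Aging is too erratic to rely on.

1. Sonicate 2.5–5 mM peptide briefly in enzyme-free buffer, then allow three days at room temperature.
2. Centrifuge for one hour at about 400,000 g and 4 °C. Replace the supernatant with clean buffer to remove leftover monomer.
3. Add a range of enzyme amounts to the fibers, which should carry the opposite charge. Hold for 16–20 hours at 4 °C, collect, and assay.

Sizing: Divide pellet units by scaffold mass, then divide 500 by that figure. Allow for peptide discarded during purification, and verify with an independent lot.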